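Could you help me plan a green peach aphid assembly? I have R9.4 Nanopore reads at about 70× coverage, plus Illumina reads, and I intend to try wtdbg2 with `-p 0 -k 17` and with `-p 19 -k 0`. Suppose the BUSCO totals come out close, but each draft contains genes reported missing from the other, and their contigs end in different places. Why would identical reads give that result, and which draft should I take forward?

Those settings use ordinary and homopolymer-compressed k-mers, respectively, and in this aphid they can indeed recover different genes and break in different places. The reason is unsettled. The seeds may find different read overlaps. It is also possible that consensus errors determine what BUSCO recognizes before polishing, and that any parameter change would shift the breaks.

Whatever the cause, the lower-scoring draft can hold sequence or joins that you would lose by choosing now. Compare the BUSCO identifiers, then align the drafts. Check whether the weaker draft's extra genes are truly absent from the stronger one, and whether its contigs cross the stronger one's breaks.

If they complement each other, run quickmerge with the more complete draft as query, starting with `-ml 10000` and `-l` near the other draft's N50. Give the merge and your best single assembly identical polishing. Assess duplication with BUSCO and Illumina k-mers, and verify new joins with long reads, since false joins raise N50 too.

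Take the merge forward if it stays ahead, with little duplication and supported joins. Otherwise, use the best single assembly.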